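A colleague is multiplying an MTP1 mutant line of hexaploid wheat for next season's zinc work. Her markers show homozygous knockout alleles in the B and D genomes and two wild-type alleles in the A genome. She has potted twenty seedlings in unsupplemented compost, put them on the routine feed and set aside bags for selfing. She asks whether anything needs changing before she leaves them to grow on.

Her setup is fine. Ordinary compost causes zinc-induced sterility in both sexes when wheat has lost every MTP1 copy, and those plants need washed roots, sand and perlite, and feed with about 0.005 µM zinc. Her line retains a working A-genome pair, and even one functional allele is enough for fertility in compost. There is therefore no reason to disturb the roots or restrict zinc. She should continue the routine feed, bag the ears before flowering and harvest the selfed seed as usual.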